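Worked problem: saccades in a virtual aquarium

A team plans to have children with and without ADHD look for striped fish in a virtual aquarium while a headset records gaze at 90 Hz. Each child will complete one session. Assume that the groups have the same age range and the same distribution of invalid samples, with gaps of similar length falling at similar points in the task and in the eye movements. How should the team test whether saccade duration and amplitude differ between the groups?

Use an ordinary comparison of two independent groups.

An additional model is called for when one group loses more gaze samples than the other. In children with and without ADHD searching virtual scenes, a saccade difference can then become inconclusive after adjustment for loss, even though every recording passes exclusion. In this problem, however, the groups match in both the amount and the pattern of loss. Neither is more exposed to gaps, so the analysis proceeds in the usual way.

1. Apply the same exclusion rule and saccade detection settings to every recording, fixing both before looking at the outcomes.

2. Calculate each child's mean saccade duration and mean amplitude. The child is the unit of analysis, because saccades made by one person are not independent observations.

3. Plot these values by group to check for strong skew or extreme observations.

4. For each outcome, subtract the comparison group's mean from the ADHD group's mean to obtain the difference, d.

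5. Calculate its standard error as SE = √(s₁²/n₁ + s₂²/n₂), where s₁ and s₂ are the standard deviations of the children's means and n₁ and n₂ are the group sizes.

6. Form the 95% confidence interval as d ± t × SE, where t is the 97.5th percentile of the t distribution with Welch's degrees of freedom. The corresponding test statistic is d/SE.

7. Describe the amount and pattern of loss in each group, so that readers can see that tracking was comparable during this task.

Report the unadjusted differences and their intervals as the result, giving duration in milliseconds and amplitude in degrees.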